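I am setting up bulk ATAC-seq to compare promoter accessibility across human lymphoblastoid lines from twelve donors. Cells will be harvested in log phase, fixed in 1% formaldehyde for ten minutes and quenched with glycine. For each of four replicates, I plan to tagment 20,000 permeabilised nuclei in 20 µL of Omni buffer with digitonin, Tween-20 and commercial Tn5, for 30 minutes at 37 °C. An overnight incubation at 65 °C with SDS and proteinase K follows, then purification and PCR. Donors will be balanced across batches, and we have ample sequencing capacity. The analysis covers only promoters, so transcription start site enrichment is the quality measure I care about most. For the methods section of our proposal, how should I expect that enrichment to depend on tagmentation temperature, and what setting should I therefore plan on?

Transcription start site enrichment is a ratio of insertions at promoters to insertions in flanking DNA, so a faster enzyme does not automatically improve it. Temperature helps only if it favours promoters over their surroundings. Tn5 is commonly used at 55 °C on purified DNA, but in chromatin that much heat can also loosen nucleosomes and raise the background.

Your fixation weakens that objection. Crosslinks restrain nucleosomes, and half an hour at 55 °C should leave many intact. Warmth might then help Tn5 cut within protein-crowded promoters while the flanks stay protected. Alternatively, ten minutes of fixation may leave enough mobility for the flanks to open too. These effects pull in opposite directions, so experience with unfixed nuclei would not settle your case.

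Which fragments actually reach the sequencer? Each needs two nearby insertions and must be freed from protein before it can be purified and amplified. Incomplete reversal could selectively remove heavily crosslinked DNA, but overnight SDS and proteinase K at 65 °C should make that a small concern, and Tn5 will be inactivated before it can attack the released DNA. Balanced batches also keep processing differences from masquerading as donor differences.

The requirement for two insertions matters more. If heat shortens the enzyme's working life or otherwise reduces cutting, sparsely cut flanks will yield few amplifiable fragments, while the most open promoters still yield some. Enrichment could then rise even as the library becomes poorer. With 20,000 nuclei, extra sequencing would only reread those molecules, and comparisons at weaker promoters would become noisier despite the better score.

I would therefore write that enrichment may be temperature sensitive, without promising that it falls with heating or peaks at 37 °C. I am unsure of the direction in fixed nuclei, but fairly confident that 37 °C will give usable libraries. Plan on that setting, with one preliminary comparison against 55 °C on split aliquots of fixed nuclei, and switch only if enrichment improves without reducing unique promoter fragments.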